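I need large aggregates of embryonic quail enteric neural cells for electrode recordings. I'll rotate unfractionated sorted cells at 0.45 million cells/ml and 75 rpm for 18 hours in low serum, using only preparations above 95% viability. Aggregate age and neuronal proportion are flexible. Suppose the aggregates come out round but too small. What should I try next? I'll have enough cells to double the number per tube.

Most people would first blame unhealthy cells, but your viability cutoff makes a poor starting preparation unlikely.

The option to examine is the last one, which tries to enlarge self-assembled objects by supplying more parts in the same space. Extra parts can go into extra objects. If many begin at once, strip the suspension of free material and then fail to join, each can finish smaller than before.

Your aggregates do become reluctant to grow, because neurons move inward and leave a poorly adhesive coat of crest cells. Whether this explains their response to crowding is untested, and the response itself is known from only one laboratory. Still, expect similar diameters from about 0.17 to 0.5 million cells/ml and smaller ones above that. Doubling would take you to 0.9 million, so you would spend your spare cells on more than twice as many aggregates, even less suited to your electrodes.

Higher density should neither enlarge these aggregates nor preserve their size, so keep to about 0.3 million cells/ml, counted after recovery from sorting, and put the surplus into additional tubes. Try time first, since diameter keeps increasing until at least 48 hours. Next try a neuron-enriched, NCAM-high fraction, which makes larger aggregates. Raising rotation to 150 rpm should add only a little. Change one thing at a time, and size at least 50 aggregates per condition against an 18-hour control started at the same density.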